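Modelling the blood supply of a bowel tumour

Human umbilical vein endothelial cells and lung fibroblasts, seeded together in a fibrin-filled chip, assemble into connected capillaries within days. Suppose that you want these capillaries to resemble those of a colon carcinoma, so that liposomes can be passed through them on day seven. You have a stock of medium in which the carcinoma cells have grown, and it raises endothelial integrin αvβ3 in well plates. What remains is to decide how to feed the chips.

Most people first mix conditioned and endothelial medium equally. However, half or more distorts networks until perfusion is unreliable, even though tumour-associated markers climb further. Use about one-third conditioned medium from 48 hours. This limit rests on qualitative evidence from one tumour line, so test nearby and lower fractions, choosing one that alters vessel shape yet passes 70 kDa dextran on day seven.

Begin by withdrawing supplemental VEGF and FGF from all chips after 24 hours, since one-third works on that schedule. Also pilot continued supplementation, which can yield perfusable unconditioned networks.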